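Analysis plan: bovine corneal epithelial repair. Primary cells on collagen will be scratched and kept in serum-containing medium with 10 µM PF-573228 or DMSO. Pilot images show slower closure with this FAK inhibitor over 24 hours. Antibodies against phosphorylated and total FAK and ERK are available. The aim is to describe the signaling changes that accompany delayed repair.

We will not assume that phospho-ERK falls. In Caco-2 cells, this inhibitor can raise it well above baseline within an hour and keep it elevated at 24 hours, while FAK phosphorylation and migration decline. Other systems show a fall or no change, so the corneal response must be measured.

Lysates will be collected at 1 and 24 hours, each with time-matched DMSO controls, because either time alone could conceal a reversal. Both kinases will be blotted in every sample.

Fold change will be (phospho/total with drug) divided by (phospho/total with DMSO). All tests will be two-sided, since a test for suppression cannot detect an increase. Pilot blots will set replicate numbers, with particular attention to variability in late ERK measurements.

FAK inhibition will be judged by pY397. No culture will be excluded as a treatment failure because its phospho-ERK is high.

A reversal will prompt intermediate harvests and comparison of closure over those intervals. An increase will prompt a dose series and FAK knockdown before we describe it as on-target.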